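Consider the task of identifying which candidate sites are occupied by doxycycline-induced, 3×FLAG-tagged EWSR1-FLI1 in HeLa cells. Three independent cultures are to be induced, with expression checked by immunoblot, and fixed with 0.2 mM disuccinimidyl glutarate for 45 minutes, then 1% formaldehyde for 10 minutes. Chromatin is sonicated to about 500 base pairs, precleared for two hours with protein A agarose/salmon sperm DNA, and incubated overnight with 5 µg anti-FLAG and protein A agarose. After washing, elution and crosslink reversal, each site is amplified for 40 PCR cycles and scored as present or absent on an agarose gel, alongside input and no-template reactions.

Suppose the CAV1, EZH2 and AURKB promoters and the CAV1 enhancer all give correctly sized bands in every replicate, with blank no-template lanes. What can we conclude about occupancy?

I first ask what an unbound site would look like in this assay. Every immunoprecipitation carries some unrelated chromatin on the beads and antibody, and double crosslinking can add to it. Preclearing and salmon sperm DNA reduce this background without eliminating it.

Would there be enough to matter? As a rough estimate, a million cells supply a few million copies of each locus. Even 0.01% nonspecific recovery leaves hundreds of copies, and 40 cycles can make a visible band from a handful. I would therefore expect unbound sites to score as present too. Because the reactions approach a plateau, a strongly enriched site and a background site could look much the same.

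I don't think the controls resolve this. Input shows that the primers work, blank no-template lanes argue against contaminated PCR reagents, and the immunoblot shows expression. None measures background recovery, which would repeat faithfully in all three cultures.

So I can conclude only that these four sequences are present in the eluates. Some may well be occupied, but the bands do not establish that for any of them. I would use qPCR to measure percent input, comparing anti-FLAG pull-downs from induced cells with those from uninduced or, better, parental cells lacking the tag, alongside matched IgG and a couple of regions expected to be unbound. I would call a site occupied only if its recovery depends on the tagged fusion and clearly exceeds both IgG and the negative regions.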